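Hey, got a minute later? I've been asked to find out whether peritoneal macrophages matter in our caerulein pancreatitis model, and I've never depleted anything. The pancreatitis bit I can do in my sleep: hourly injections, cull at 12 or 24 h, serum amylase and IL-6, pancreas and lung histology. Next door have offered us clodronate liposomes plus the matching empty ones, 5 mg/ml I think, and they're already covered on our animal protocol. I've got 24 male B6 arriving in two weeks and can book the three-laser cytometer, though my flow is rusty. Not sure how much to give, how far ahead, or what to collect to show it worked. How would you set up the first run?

I'd use six mice to check depletion, then the other 18 for pancreatitis.

1. After a week's acclimatisation, give three mice clodronate and three empty liposomes i.p. Start low to limit inflammation: 12.5 µl made up to 250 µl with PBS, having confirmed the stock is 5 mg/ml. Bring them to room temperature, invert before each injection, and never freeze them.
2. At 72 hours, lavage with 5 ml cold PBS containing 2 mM EDTA. Keep blood for monocytes, and liver, spleen and pancreas for F4/80 staining. Liposomes reach the blood, so expect to lose most Kupffer cells even at this dose. Stain liver for TIM4 too, since replacements restore F4/80 but initially lack TIM4.
3. Fc block the lavage cells, then stain for viability, CD45, CD11b, F4/80, TIM4, Ly6C and Ly6G. Ask the core to help with compensation. Aim for at least 90% fewer F4/80-high cells by absolute count. If it falls short, use 100 to 200 µl of stock. If neutrophils are high or blood monocytes low, wait five to seven days.
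4. Start caerulein at that interval, with six caerulein and three saline mice per liposome type, mixed across cages. Cull at 12 hours for your usual readouts plus lavage and liver.

Judge depletion in the saline mice, since inflammation itself makes resident macrophages disappear from lavage. Six per group will only reveal a big effect, so use this run to size the next. If you see one, adding back peritoneal macrophages helps separate their role from that of Kupffer cells, whose loss could also change serum IL-6 and lung injury.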